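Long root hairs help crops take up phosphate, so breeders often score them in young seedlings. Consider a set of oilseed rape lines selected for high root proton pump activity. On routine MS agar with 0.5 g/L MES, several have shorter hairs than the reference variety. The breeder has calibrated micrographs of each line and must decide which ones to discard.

Regrow every line and the reference on 10 mM MES (1.95 g/L anhydrous) alongside routine plates before discarding any. Routine buffering is too weak for vigorously pumping roots, which can acidify the agar, stunt their own hairs and invert the ranking.

Start both media at pH 5.7, measure seedlings of equal age, and test whether each line's difference from the reference depends on buffer. A shortfall confined to routine plates suggests that acidified agar is responsible. The concentration is borrowed from Arabidopsis, so confirm that it steadies the pH and that the reference grows normally.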